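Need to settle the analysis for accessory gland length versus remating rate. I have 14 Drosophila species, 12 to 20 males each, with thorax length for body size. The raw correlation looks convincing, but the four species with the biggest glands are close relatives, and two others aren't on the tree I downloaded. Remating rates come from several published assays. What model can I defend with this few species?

Use phylogenetic generalised least squares (PGLS) on species means: log gland length against remating rate, with log thorax length as a covariate. Fourteen species won't support more predictors.

Pagel's lambda is poorly estimated at this size, so I'd use Brownian motion as the main model and report lambda = 0 alongside it. In R, phylolm or nlme with ape will do this.

- Look for a fuller tree first. Otherwise, graft the two missing species beside their accepted relatives, keep the tree ultrametric, and rerun without them.
- Drop each species in turn, then all four large-gland relatives together. If the slope collapses, the pattern may reflect a single evolutionary event, and you should say so.
- Use one remating definition, ideally the proportion of females remating within a comparable window, logit transformed. Refit using only comparable assays, or fall back on high versus low categories if they can't be reconciled.
- Your 12 to 20 males should give adequate means. Model their sampling error only if it is appreciable relative to species differences.

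Report the slope and 95% confidence interval for every version, and treat a wide interval spanning zero as inconclusive. Before fitting, plot the independent contrasts, which will quickly show whether one node carries the relationship.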